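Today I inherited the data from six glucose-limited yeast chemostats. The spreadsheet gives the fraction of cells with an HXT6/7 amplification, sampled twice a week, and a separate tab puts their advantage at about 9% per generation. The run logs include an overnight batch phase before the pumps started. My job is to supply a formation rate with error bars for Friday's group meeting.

My instinct is to fit Wright–Fisher with the right effective population size. But s is close to 0.1, where I should expect a correct s, convincing curves and a rate about four times too large. The rate soaks up errors in sweep timing. That model lacks overlapping generations, glucose-dependent growth and the overnight start-up. Which matters most is unknown, so I shouldn't patch just one.

I need a stochastic vessel simulation with all three, plus washout and rival beneficial mutants, and its generation count must begin where the logs begin theirs. I'll draw 50,000 parameter sets from broad log-uniform priors, simulate them, train a spline-flow posterior estimator and fit the six cultures individually. Then I'll fit both models to simulated chemostat curves with known parameters, noting rate ratios and interval coverage.

If none of that is ready by Friday, I'll show the Wright–Fisher rate divided by four, with the lower bound divided by five and the upper by three. The slide must say "approximate correction", since those factors are thinly supported and may not suit our vessels.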